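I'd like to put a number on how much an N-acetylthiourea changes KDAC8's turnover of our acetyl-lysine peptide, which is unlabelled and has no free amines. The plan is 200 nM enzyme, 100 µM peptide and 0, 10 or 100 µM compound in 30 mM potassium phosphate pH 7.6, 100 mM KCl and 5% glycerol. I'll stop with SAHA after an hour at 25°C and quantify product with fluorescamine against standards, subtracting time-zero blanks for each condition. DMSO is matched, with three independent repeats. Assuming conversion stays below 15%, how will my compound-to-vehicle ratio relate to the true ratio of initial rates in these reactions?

Fluorescamine reacts with primary amines, and your peptide has none until KDAC8 removes the acetyl group, so each turnover creates one detectable amine. Phosphate and glycerol don't compete, the thiourea's nitrogens are too weakly nucleophilic to matter, and the enzyme's own lysines come out with the time-zero blanks. The corrected signal therefore tracks product.

How close is a one-hour endpoint to an initial rate? At worst, with substrate well below Km, 15% conversion puts the average rate roughly 8% below the initial one. Both reactions lose a little, the faster one more, so the ratio moves towards one by a few percent.

I did wonder whether activation might need a fluorophore on the substrate or a different buffer. But that would change the true rates themselves, and your assay would report them faithfully. It matters only if you extend the answer to other conditions.

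So your ratio should closely match the true initial-rate ratio, within a few percent plus replicate scatter. A value near one would mean little or no effect on this peptide in this buffer.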